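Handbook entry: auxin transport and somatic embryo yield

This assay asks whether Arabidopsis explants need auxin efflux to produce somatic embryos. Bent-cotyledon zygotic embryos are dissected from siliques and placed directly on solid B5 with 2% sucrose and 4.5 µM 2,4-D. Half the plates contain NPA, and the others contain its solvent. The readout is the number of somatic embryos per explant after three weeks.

1. Check which inhibitor you are using, because this sets the schedule. Freshly dissected embryos can all die when placed straight on the biosynthesis inhibitor yucasin, so that an empty plate says nothing about embryogenesis. Yucasin assays therefore need one inhibitor-free day first. This assay uses NPA, which can be applied from dissection, so go ahead with direct plating.
2. Divide each dissection batch between NPA and matched solvent on day 0. This keeps batch and solvent differences out of the comparison.
3. Note survival and growth separately from yield, since a count describes development only when the tissue is alive.
4. On day 14, move both groups to half-strength MS with 1% sucrose and no 2,4-D, so that the induced embryos can develop.
5. Count a week later, and read a lower yield from growing explants as an effect of NPA on embryo formation.

If you substitute an unfamiliar compound, first compare survival after immediate and delayed exposure. The yucasin warning rests on one laboratory's observation and does not predict how other chemicals behave.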